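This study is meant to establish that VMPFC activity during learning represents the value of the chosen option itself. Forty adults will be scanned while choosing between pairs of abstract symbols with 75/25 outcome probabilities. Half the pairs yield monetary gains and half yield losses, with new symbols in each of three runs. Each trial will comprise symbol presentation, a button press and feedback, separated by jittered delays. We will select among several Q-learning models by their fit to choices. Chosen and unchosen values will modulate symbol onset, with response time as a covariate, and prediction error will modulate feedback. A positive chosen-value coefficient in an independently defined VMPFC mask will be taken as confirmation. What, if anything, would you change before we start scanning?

The claim is that VMPFC represents chosen value itself, so a positive coefficient only confirms it if plausible rival signals would not produce the same result.

Much of the design is sound. Jitter should separate symbol responses from feedback, new symbols renew learning in each run, and the independent mask avoids circularity. Selecting the model on choices keeps the imaging data out of that decision, and forty participants is reasonable. Including both gains and losses helps distinguish value from salience. A comparison between options should appear as a negative unchosen-value coefficient, provided the modulators are not serially orthogonalised.

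Confidence is harder to dismiss. As people learn a pair, they choose the better symbol more often and become surer of their choice, so chosen value and confidence rise together. The loss pairs might seem to break this link, because someone can be certain about choosing an option with negative value. But people may well feel less sure when avoiding losses than when seeking gains, even at equal accuracy. Confidence would then follow value both within and between conditions, and a region encoding only confidence could pass the proposed test.

Response time does not settle this, because it also reflects attention and motor variation and captures only part of confidence. Deriving confidence from the Q-values would miss precisely the subjective variation needed to separate the two. Nothing currently recorded measures it, and it cannot be recovered after scanning.

I would add a confidence rating on every trial, after the choice and before feedback, with jitter and its own event regressor. Rated confidence would modulate symbol onset alongside both values and response time, without orthogonalisation. Confirmation would require a chosen-value effect that survives this adjustment and is not simply mirrored by a negative unchosen-value effect. My one precaution is a behavioural pilot to check that confidence and value vary independently enough to be estimated separately. I am quite sure the present criterion is ambiguous, although I cannot predict which signal will account for the activity.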